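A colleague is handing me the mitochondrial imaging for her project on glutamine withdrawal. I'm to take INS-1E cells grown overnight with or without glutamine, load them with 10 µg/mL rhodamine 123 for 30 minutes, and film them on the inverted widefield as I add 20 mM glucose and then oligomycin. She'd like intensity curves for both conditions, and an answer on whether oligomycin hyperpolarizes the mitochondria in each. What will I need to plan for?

Above all, I must read the oligomycin response from a part of the nucleus that mitochondria never enter. That spot follows free dye in the cytosol. An outline of the cell includes mitochondrial light too, and although quenching supposedly pins that light at one level, oligomycin lowers it in INS-1E cells on high glucose. I'd be handing her a false hyperpolarization.

Working backward, I need pictures sharp enough to find such spots. I'll book the 60×, NA 1.4 objective and sample at 0.18 µm per pixel.

Each growth condition takes two wells. Both start with a baseline and the glucose step, one then gets 2 µg/mL oligomycin while the other gets solvent, and both close with 1 µM FCCP. Without the solvent well, I couldn't separate a drug response from slow drift.

I'll keep two versions of every movie. The spatially high-pass filtered one gives me a mitochondrial curve, so she can see the dimming for herself. Its maximum projection across all time points also shows wherever a mitochondrion has wandered, and I'll draw inside the nuclear gaps. The unfiltered version, with background removed, supplies the nuclear and whole-cell numbers.

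Next comes making sure that my spots report potential. Glucose should push their signal down and FCCP should bring it up. If either growth condition fails, I'll move the comparison to calibrated, nonquenching TMRM. I'd need calibration anyway if she later wanted the size of a change, but for now she is asking whether there is one.

She'll get nuclear, mitochondrial and whole-cell curves for each condition, plotted against solvent. Where oligomycin adds a decline to both the nuclear and whole-cell curves, I'll write that the data support hyperpolarization. Where the nuclear curve runs flat under a falling whole-cell curve, I'll write that they give no evidence of overall hyperpolarization.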